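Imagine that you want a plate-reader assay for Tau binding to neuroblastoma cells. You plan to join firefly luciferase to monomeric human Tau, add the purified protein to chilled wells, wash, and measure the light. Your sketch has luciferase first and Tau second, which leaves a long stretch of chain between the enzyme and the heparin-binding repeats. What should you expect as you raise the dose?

You would like a rising curve, but be prepared for little more than background, even if your cells bind Tau well. Putting the enzyme APEX2 on the N-terminus of monomeric Tau can wipe out its binding to SH-SY5Y cells. All that distance from the repeats is no guarantee. Put APEX2 on the C-terminus, and you get efficient binding that rises with dose. We don't know why the two differ.

Will luciferase do the same? It might. The effect is known for APEX2, so with another bulky enzyme it is a risk, and the C-terminus is your best first try.

Your plate reader can't settle the matter, because untagged Tau gives no light. So do a blot. Offer the cells your fusion, plain Tau or luciferase alone, each at about 200 nM, for half an hour at 4 °C. Wash cold, and run what remains next to the inputs and untreated cells. Redraw your sketch with Tau first, and start measuring curves once that fusion binds like plain Tau and better than luciferase alone.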